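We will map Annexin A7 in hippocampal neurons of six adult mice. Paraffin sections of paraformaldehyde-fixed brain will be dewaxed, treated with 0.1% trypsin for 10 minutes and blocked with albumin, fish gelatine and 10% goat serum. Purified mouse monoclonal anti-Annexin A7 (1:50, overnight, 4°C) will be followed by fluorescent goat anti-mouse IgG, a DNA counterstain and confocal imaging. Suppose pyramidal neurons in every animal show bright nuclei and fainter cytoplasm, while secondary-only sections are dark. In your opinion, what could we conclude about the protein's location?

Indirect staining with a mouse monoclonal assumes that the specimen contains no mouse immunoglobulin, as is true of washed cultured cells or human tissue. Mouse brain does contain some, but mainly in vessels and meninges, and it would also stain in the secondary-only sections. Their darkness, given identical processing and imaging, excludes both endogenous IgG and autofluorescence as the source.

The method also assumes that fixation and retrieval preserve the antigen comparably in each compartment. Annexin A7 is partly soluble and has a protease-sensitive N-terminal region, so processing could alter relative brightness. However, crosslinking precedes digestion, and ten minutes of trypsin is an ordinary retrieval treatment. It is unlikely to create bright nuclear staining from a purely cytoplasmic protein.

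Omitting the primary does not test its specificity. A nuclear cross-reaction remains possible, but nothing here particularly suggests one, and annexins can occur in nuclei. Knockout tissue or an antibody against another epitope would settle this.

The reasonable conclusion is that Annexin A7 immunoreactivity in adult hippocampal pyramidal neurons is predominantly nuclear, with a weaker cytoplasmic component. The protein most likely occupies both compartments, subject to the antibody's specificity, although the brightness ratio does not measure its proportions in living cells.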